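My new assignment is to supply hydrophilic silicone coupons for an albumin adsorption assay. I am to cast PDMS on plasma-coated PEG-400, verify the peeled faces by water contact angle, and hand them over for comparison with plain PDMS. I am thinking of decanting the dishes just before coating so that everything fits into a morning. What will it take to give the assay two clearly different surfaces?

Plasma does not form a complete skin on briefly drained PEG-400 deeper than about 50 μm. Silicone cast there remains hydrophobic, so decanting could leave me with two sets of coupons that wet alike.

I need to weigh the activated dishes, add PEG and give them an hour under vacuum, sloping face down at about 35°. Net mass over floor area must come to 3.4 mg/cm² or less, about 30 μm, or they go back in. Afterward I will lay down around 200 nm of ethylene plasma polymer between two argon exposures and look for a closed, matte surface.

Is that sure to work? For water wetting, the procedure is established and gives around 20° or lower. Its explanation is undecided, with floor support and removal of gas or water both possible, but success does not hinge on which is right. I cannot guarantee it in a different reactor, and it promises nothing about albumin binding.

I will make time for the hour, verify one rinsed coupon, and deliver the set within a week.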